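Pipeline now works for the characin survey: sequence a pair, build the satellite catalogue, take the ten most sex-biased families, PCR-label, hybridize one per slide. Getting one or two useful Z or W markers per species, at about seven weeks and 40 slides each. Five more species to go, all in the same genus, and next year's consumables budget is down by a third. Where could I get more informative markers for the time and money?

Your biggest saving is to treat the five species as one project and try your existing markers first. Congeners usually share much of their satellite library, so new discovery may only be needed for some of them.

I'd start with your best four probes in two-colour pairs, on one female and one male per species. That is four slides each, and shared markers also give you evidence on whether the sex chromosomes are homologous. W repeats turn over quickly, though, so a missing signal doesn't establish a different origin.

Then sequence the species that still need markers in one batch. If you have the fish, use three or four per sex at about 0.5x each, because a single pair confuses sex linkage with individual variation in array size, probably a major source of your misses. Separate barcodes show whether a bias is consistent. If library costs dominate, one equal pool of five or more per sex is the cheaper option.

Build one catalogue for the genus, including your old reads. Among families at least twofold higher in females or absent from males, try the most abundant first, but keep the rare ones, which can give W-exclusive probes, at least on a well differentiated W. Keep a separate Z list, as those families approach a female to male ratio of only 0.5 and are easily outranked. Before ordering, check that your new ranking recovers the winners from your finished species.

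Take about four biased candidates to FISH, plus four highly or moderately abundant families regardless of ratio, again in pairs. Bias alone misses markers, because autosomal copies can mask a W block and equal amounts can sit at different positions on Z and W. The best split is uncertain, so adjust it after the first species. Screen on females, which carry both Z and W, scoring arm and position as well as brightness, and use males only for confirmation. Label recurring probes in bulk, or buy labelled oligos for abundant, conserved families. I'd budget 15 to 20 slides per species.

Where satellites give nothing, try labelled microsatellites, which often accumulate on characin Ws, or female versus male genomic hybridization. If homology is the main question and you can borrow microdissection equipment, one W paint could serve the whole genus.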